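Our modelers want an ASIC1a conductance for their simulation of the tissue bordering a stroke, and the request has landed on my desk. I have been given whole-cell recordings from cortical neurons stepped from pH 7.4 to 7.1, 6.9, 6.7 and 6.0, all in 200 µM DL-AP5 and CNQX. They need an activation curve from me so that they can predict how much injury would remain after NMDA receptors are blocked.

I should record the curve again in pure D-AP5 before handing over any parameters. The L-isomer in DL-AP5 directly enhances ASIC1a opening in mild acid, as do glutamate, aspartate, NMDA and AMPA. I cannot assume 200 µM is inert. Normalizing to pH 6.0 will not help, because that saturated peak stays put while the foot of the curve rises, and the simulation operates at the foot.

All my solutions will contain 50 µM D-AP5 and 10 µM NBQX, plus 10 µM LY341495 if metabotropic receptors matter. I will not substitute CGS19755, which also blocks glutamate's effect on ASIC1a. Once the drugs are in, I will bring each solution within 0.02 units of its target pH. The current must disappear with ASIC blockade or knockout.

The evidence for this interaction is narrow, so I will check L-AP5 and D-AP5 separately, along with our CNQX. That means steps from pH 7.4 to 7.0, over a minute apart, with and without glutamate, ideally in ASIC1a-expressing cells lacking glutamate receptors.

Then I will fit I/Imax = 1/[1 + 10^(n(pH − pH50))] for the slope n and midpoint pH50, with and without 500 µM glutamate. I expect glutamate to lift the midpoint by about 0.1, which could nearly double the current at pH 7.0. The modelers need both curves.

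Their injury prediction needs its own check, because even this cocktail can raise extracellular glutamate severalfold during oxygen-glucose deprivation and increase ASIC-dependent death. I will measure medium glutamate and compare survival in vehicle and D-AP5, each with and without 100 ng/mL psalmotoxin-1 to inhibit ASIC1a. If D-AP5 helps only alongside the inhibitor, the model should allow for a masked NMDA contribution. Any old failure of DL-AP5 to protect stays out of the calibration until I have repeated it with the separate isomers.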